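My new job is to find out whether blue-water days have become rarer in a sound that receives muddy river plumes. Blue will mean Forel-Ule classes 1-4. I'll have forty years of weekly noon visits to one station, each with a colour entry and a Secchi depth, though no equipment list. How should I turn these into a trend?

Time of day can affect colour matching, but all these visits are at noon. What catches my eye is the unspecified equipment, because a measuring range that widens partway through a record can imitate real change. Forel-Ule combines the Forel set (1-11) with the Ule set (12-21), and early crews may have had only the first. For a trend in mean class, I'd check each year's turbid samples for classes of 12 or more and exclude apparently capped periods, to avoid false browning.

To affect my answer, though, a ceiling would have to move visits across my boundary or remove them from the count. Classes 1-4 are available with either kit. A brown plume entered as 11 instead of 16 still counts as not blue, and there are no blanks to shrink the denominator.

I'll keep all forty years, score each visit as blue or not, and test the annual blue share for a trend, allowing for serial correlation.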